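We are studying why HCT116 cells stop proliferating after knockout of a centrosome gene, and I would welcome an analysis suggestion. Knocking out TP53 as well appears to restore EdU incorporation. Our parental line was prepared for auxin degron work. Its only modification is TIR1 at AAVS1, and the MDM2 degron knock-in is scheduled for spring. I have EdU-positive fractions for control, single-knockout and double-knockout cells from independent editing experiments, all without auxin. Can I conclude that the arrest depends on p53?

The detail that matters is that your cells contain TIR1 but no degron-tagged protein yet. MDM2 is still expressed from its unmodified locus.

Had the knock-in already been made, I would want untagged controls. Attaching a degron can reduce abundance before any induction, and a change in a p53 regulator could affect your knockouts differently from the parent. Here there is no fusion to cause that problem, so the standard epistasis analysis applies.

Confirm loss of both targeted proteins, and check that the centrosome defect is equally strong in the single and double knockouts. Within each editing experiment, calculate how far the centrosome knockout lowers the EdU-positive fraction relative to control cells. Then calculate how far it lowers that fraction in the TP53 knockout background. Compare the two drops, using editing experiments as the replicates for your confidence interval.

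If the drop largely disappears without TP53, conclude that the arrest depends on p53. If it only shrinks, report partial dependence.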